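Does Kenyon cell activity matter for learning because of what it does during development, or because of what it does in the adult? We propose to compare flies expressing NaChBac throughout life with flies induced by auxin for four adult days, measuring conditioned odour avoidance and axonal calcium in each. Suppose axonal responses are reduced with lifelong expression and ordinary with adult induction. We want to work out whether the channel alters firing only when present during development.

Most people would first compare the calcium amplitudes and conclude that adult induction spares firing. Following the signal back to its source shows why that fails.

1. Fluorescence reports calcium. Schematically, the response is R = aN + B, where N is spike number, a is the signal per spike, and B comes from calcium entering without spikes.

2. Equal R implies equal N if a and B are unchanged. A channel expressed for days gives no such guarantee, so R alone cannot be solved for N.

3. In Drosophila Kenyon cells the two really do separate. Lifelong or two-day adult NaChBac lowers both spiking and overall axonal and dendritic calcium. Four-day adult expression strongly suppresses spiking and impairs learning, yet calcium in those compartments looks normal. Plateau-driven entry, boosted by local compensation, probably makes up the difference, though the recovery might be a passive consequence of expression.

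4. It follows that each schedule needs its own measurement of N, taken when behaviour is tested. Make in vivo somatic whole-cell recordings from each group and from its identically treated control without the channel.

5. To compare outputs, fix the input. Keep cells near −60 mV and inject −40 to +100 pA in one-second steps, rising by 10 pA.

6. N must contain only spikes. Count the fast, narrow events, verify these small deflections by eye, and reject slow plateaus. Then compare N with the control value at every current.

7. If patching is out of reach, average cell-body ΔF/F over several odours and all cells, with nonresponders included. This is reduced under both of your schedules, so it can uncover the deficit. It still includes synaptic and other non-spiking contributions, so an undiminished value would not establish undiminished N.

Expect suppressed spiking in both groups, and base the comparison of developmental and adult effects on their spike counts.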